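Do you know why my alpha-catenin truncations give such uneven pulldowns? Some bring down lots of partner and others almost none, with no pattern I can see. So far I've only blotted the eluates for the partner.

My first suspect is unequal amounts of bait on the beads, which a partner blot alone can't reveal. Reprobe your membrane for the bait's tag, or stain the eluates with Coomassie if the baits are recombinant. Avoid an alpha-catenin antibody unless every fragment contains its epitope.

These are the causes I'd consider, in order:

1. The fragments differ in expression, stability or capture. If partner signal tracks intact bait, adjust the DNA or lysate to give equal molar amounts on the beads. Remember that the same Coomassie intensity means more molecules of a smaller fragment.
2. Some cuts break a fold. Alpha-catenin is built from helical bundles, and cutting through one can give an insoluble or sticky fragment. Look for bait in the pellet or degradation bands, and move the ends into linkers using the structure or AlphaFold model. In alpha-E-catenin, the N-terminal region is roughly residues 1 to 260, the middle region 275 to 635 and the actin-binding domain 670 to 906.
3. Some truncations relieve autoinhibition. The vinculin site in M1, for example, is masked by the rest of the middle region, so a shorter fragment can bind much better than a longer one. Suspect this if the differences persist with equal, soluble bait, and compare the minimal binding fragment with progressively longer ones. If your partner can bind more than one bundle, a cut could remove one site while exposing another, so test a deleted region on its own before ruling it out.
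4. Some binding is indirect. Fragments with the N-terminal region can bring along beta-catenin or endogenous alpha-catenin, while C-terminal ones can bring actin. Blot for these, and confirm with purified proteins if one tracks your partner.

Next time, run total lysate, pellet, cleared input and eluate for each construct, including full-length and tag-only controls, and probe for both proteins. Keep the exposures unsaturated and divide partner signal by captured bait. Then line up those ratios against a domain map, leaving out insoluble or degraded fragments, since their failure to bind tells you nothing about where the site is.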